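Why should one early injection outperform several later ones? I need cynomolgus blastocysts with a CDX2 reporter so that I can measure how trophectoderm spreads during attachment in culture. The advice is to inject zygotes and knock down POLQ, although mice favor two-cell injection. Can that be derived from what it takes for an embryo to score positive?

Usable yield equals the chance of insertion, times survival given insertion, times detection given both. In cynomolgus embryos, two-cell and four-cell injection give far fewer positives, but which factor falls is unsettled. Short G2 or closed chromatin could limit four-cell insertion, while later injection could instead damage embryos or leave mosaics too faint to score. Every explanation favors zygotes. POLQ-dependent end joining shares resected ends with homology-directed repair, and knockdown adds roughly 25 percentage points. Supply your attachment assay by injecting two-pronuclear zygotes with editing reagents, CasRx mRNA and four POLQ guides.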